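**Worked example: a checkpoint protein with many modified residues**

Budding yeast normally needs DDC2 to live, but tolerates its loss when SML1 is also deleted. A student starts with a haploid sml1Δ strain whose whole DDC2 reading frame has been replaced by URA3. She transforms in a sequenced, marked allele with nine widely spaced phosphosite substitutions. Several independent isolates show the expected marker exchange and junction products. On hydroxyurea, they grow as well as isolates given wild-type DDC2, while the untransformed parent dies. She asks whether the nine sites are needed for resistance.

Most people would compare the dilution series, see that the mutant matches the wild-type control, and conclude that the sites are unnecessary for resistance. Here that reading is sound.

It becomes unsafe when the recipient retains a normal copy of the gene, as a heterozygous deletion diploid does. Recombination or repair can then remove some substitutions even though the marker lands correctly. In that design, one sequences the entire allele from the final haploids and turns to a centromeric plasmid if losses persist. This student's recipient, however, survived through its sml1 deletion and contained no DDC2 coding sequence. Nothing in the cell could template a return to the original codons, so her usual strain checks are adequate.

She should proceed by spotting tenfold dilutions of equally dense cultures on plates with and without hydroxyurea, keeping both controls on each plate. If the isolates consistently match wild type, she can report that phosphorylation at these nine positions is dispensable for resistance at the doses tested in the sml1Δ background. Unmapped sites and checkpoint timing are separate questions.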